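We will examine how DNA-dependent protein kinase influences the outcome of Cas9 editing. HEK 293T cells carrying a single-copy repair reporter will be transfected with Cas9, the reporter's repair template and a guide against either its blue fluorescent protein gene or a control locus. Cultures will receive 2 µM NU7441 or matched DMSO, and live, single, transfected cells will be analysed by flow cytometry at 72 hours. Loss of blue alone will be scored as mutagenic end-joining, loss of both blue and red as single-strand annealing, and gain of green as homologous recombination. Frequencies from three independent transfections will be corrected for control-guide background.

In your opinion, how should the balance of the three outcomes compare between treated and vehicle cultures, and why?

The three outcomes compete for the same break. Ku and DNA-PKcs normally promote rapid end-joining, which produces most of the small indels that extinguish blue fluorescence alone. Inhibiting the kinase impedes this route, leaving more breaks to be resected. Resected ends can then copy the template, giving green cells, or anneal at the repeats and delete the intervening sequence, removing both blue and red.

One might ask whether a shift could reflect NU7441's other targets, chiefly mTOR and PI3K. It is roughly a hundredfold or more weaker against these, so inhibition in cells at 2 µM should be partial at most. It would also tend to hold cells in G1, where resection is limited, and so would work against a rise in homology-based repair. Off-target activity is therefore an unlikely explanation for the expected pattern. Matched DMSO, gating on live transfected cells and control-guide correction make the comparison a sound one.

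Mutagenic end-joining will not disappear, because inhibition is incomplete and polymerase theta can still generate indels without DNA-PK. The size of the recombination gain will depend on template supply and the proportion of cells in S and G2.

Relative to vehicle, treated cultures should show less mutagenic end-joining, more single-strand annealing and more homologous recombination, because breaks are diverted from direct ligation into resection-dependent repair.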